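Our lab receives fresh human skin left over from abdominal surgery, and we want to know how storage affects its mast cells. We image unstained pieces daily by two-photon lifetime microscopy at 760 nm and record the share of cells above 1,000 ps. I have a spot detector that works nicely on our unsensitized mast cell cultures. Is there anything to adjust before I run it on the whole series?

**Best answer:** Yes, recalibrate the detection threshold in tissue, and check the exposure too. Your detector was tuned where long-lifetime cells are the bright ones. In living dermis, short-lifetime cells outshine them by roughly 2.5 to 2.7 times. If your explants behave similarly, any general fading could push long-lifetime cells below threshold first and look like a biological shift.

Don't borrow that ratio as a correction factor. It rests on forearm imaging with one instrument, and the reversal is much weaker in frozen sections. Your explants need their own measurement.

Find both groups at the same depth in fresh and stored pieces. Look for faint, round, granular cells about 10 µm across in gaps in the collagen signal, since lifetime alone can confuse mast cells with macrophages or dendritic cells.

At constant, safe power, scale exposure by required photons divided by the dimmest group's binned photons. Lower the threshold to admit those cells. Finally, repeat several fields with more exposure and a still lower threshold. If the share above 1,000 ps grows, adopt those settings and check again.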